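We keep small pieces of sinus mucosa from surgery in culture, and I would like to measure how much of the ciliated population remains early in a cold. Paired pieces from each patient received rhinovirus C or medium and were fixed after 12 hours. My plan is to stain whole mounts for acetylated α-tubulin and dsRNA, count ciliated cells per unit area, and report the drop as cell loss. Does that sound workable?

Add FOXJ1 and a nuclear stain before you count. In airway cultures, ciliated cells infected with rhinovirus C can lose their apical tubulin signal by 12 hours yet remain in place, still expressing FOXJ1. Your plan would report those cells as gone.

Choose a FOXJ1 cutoff from tufted and untufted cells in each patient's control piece. Image through the epithelium in steps of at most 1 µm. Count all FOXJ1-positive cells as ciliated, adding and flagging any clearly tufted cells without it. Describe each cell's tubulin as apical, dispersed or absent. Then calculate apparent loss as 1 − (ciliated cells per area in exposed tissue ÷ ciliated cells per area in control tissue). Report tuft loss as its own outcome, without assuming that cilia were shed.

The supporting evidence is thin, comes from cultures and is mixed across labs, so test it in your explants. Look for more untufted FOXJ1-positive cells among dsRNA-positive cells than among neighbors or controls, since immature cells also lack tufts. Frequent infected cells with tufts but no FOXJ1 would make the marker suspect.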